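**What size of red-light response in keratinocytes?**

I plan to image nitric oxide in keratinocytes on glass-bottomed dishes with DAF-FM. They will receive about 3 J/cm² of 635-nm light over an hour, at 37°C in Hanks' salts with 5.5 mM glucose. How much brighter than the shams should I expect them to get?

**Best answer**

You are cutting a complete medium down to one nutrient, and cells given an obvious food can still lack what a particular output requires. Some Malassezia yeast strains make little pigment on plain Tween 80 agar but plenty on other media, possibly for want of sulfur. Your glucose buffer might likewise make responsive cells look inert, though that is only a suspicion.

No figure is safe, because fuel can determine whether the effect exists and its direction. A retinal pigment epithelial line gains about 15% with pyruvate, shows no change without substrate, and loses about 20% with succinate, for unproven reasons. Glucose is untested there, so don't assume equivalence. Default to 8 mM sodium pyruvate, and pilot it against glucose and no substrate, each with foil-covered shams.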